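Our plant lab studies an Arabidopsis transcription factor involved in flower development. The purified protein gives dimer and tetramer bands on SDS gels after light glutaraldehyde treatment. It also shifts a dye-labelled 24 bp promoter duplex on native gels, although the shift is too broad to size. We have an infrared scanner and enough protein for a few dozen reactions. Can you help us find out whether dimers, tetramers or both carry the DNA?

Add the labelled duplex before fixation, and scan the SDS gel for its dye. It is easy to dismiss this because glutaraldehyde hardly reacts with duplex DNA, yet lightly fixed p53 carries short duplexes through cold SDS gels. Protein stain alone would miss that information.

The evidence comes from human and mouse p53, so first test your factor. Compare fixed complex, unfixed complex and probe alone. Retention should put dye on protein bands only in the fixed complex.

Bind up to 2.5 µg factor to at most 250 ng duplex in 50 µl at 25°C for 15 minutes. Try fresh glutaraldehyde from 0.01% to 0.5% for 20 minutes, choosing a low dose that preserves the oligomers, since excess distorts migration. Skip heating, and separate on a 4–12% SDS gel at 4°C. Overlay the dye scan with a subsequent protein stain.

A fluorescent dimer or tetramer identifies a DNA-carrying assembly. Check specificity by competition against a nonspecific duplex bearing a second dye. If every band is dark, your factor may simply lose its DNA in SDS, so do not conclude that it cannot bind.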